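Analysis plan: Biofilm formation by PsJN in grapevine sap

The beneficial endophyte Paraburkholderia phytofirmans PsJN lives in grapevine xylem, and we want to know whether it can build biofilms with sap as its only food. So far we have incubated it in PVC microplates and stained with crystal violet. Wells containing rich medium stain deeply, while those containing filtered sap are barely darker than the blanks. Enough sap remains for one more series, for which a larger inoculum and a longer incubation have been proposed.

We will test the surface before adding cells or time. Both proposals assume that growth is the only limitation, but PVC also lacks the cellulose-rich vessel wall, which could produce a false negative. Coating glass with carboxymethyl cellulose (CMC), anchored by dopamine, can raise coverage in sap severalfold.

1. Dissolve sodium CMC at 10 mg/mL in 0.1 M MES, pH 5.5, and add one-third volume of ethanol. Activate with one molar equivalent of DMTMM for 15 minutes. Add 0.7 equivalents of dopamine hydrochloride and stir for one day in darkness at room temperature.
2. Dialyze for two days against 1% NaCl and three against water. Freeze-dry and store at −20°C. Check against standards at 280 nm for about 2.5 dopamine groups per 100 glucose units.
3. Prepare 0, 5, 10 and 20 mg/mL solutions in water, adding 20 µL of 1 M NaOH per mL. Cover glass well bottoms overnight at 37°C and rinse three times. Confirm coating by Calcofluor White fluorescence.
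4. Incubate PsJN on each surface in both sap and rich medium, starting at OD600 0.1, for 24 hours at 28°C. Measure growth to separate starvation from poor attachment. Give every combination a cell-free blank, since CMC may bind the dye.
5. Remove the liquid, stain with 1% crystal violet for 25 minutes, and wash three times. Image at least ten fields per condition and repeat with independent cultures.
6. Calculate stained area divided by total area, and choose the coating that best separates cultures from blanks.

The primary comparison is blank-corrected coverage in sap on coated versus bare glass. A clear increase would show that bare wells understate capacity, although wettability or dopamine could be responsible rather than cellulose. The coating has little supporting evidence and is untested for PsJN or on PVC, so this comparison is also our check that it works. Static wells will not capture the effects of flow.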